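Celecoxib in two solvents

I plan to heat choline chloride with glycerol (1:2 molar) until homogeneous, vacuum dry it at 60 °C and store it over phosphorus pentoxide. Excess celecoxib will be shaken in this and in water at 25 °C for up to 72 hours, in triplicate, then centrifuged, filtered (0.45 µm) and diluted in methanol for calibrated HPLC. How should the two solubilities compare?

The shake-flask method grew up around thin liquids, and assumes that the solvent stays liquid, equilibrates promptly and separates cleanly from excess solid. You could miss small choline chloride crystals by eye, but the 1:2 glycerol mixture is a well-established liquid at 25 °C. A trace of crystals would barely alter its composition, and would not approach the size of the expected solubility difference.

Viscosity deserves more thought, since your dried mixture will be roughly a few hundred times as viscous as water. Dissolution, centrifugation and filtration will all be slower. Incomplete equilibration would understate its solubility, but three days with excess powder should get you reasonably close, and agreement between 48 and 72 hours would support that. Keep the vials sealed, because absorbed water will tend to lower the value.

You should find celecoxib much more soluble in choline chloride–glycerol. It is hydrophobic and essentially un-ionised in water, dissolving to only a few micrograms per millilitre. The eutectic accommodates its aromatic groups more readily and offers chloride as a hydrogen-bond acceptor for the sulfonamide. My rough expectation is a gain of around a hundredfold or more, with your HPLC measurements settling the exact factor.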